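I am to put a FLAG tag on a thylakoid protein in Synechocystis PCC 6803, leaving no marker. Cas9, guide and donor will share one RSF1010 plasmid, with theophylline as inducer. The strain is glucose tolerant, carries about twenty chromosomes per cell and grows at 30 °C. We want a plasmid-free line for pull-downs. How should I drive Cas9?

I am asking one control system to keep a lethal protein scarce for days, and then to supply enough for a large job. Turning such a system down tends to lower the induced level along with the background. The cells survive, but the work may never get finished.

Here the work is converting twenty copies of the locus. If I chose a modest promoter such as PconII for safety, I could get transformants that edit poorly, probably for lack of Cas9, and then waste weeks blaming the tag. Nor can I assume that a feeble switch is a tight one, since riboswitch C is both weak and leaky.

So I need a strong promoter behind a tight switch. I will assemble Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, copying the whole leader because its contribution hasn't been separated from the promoter's. Donor arms will be about 350 bp.

I will select without inducer, then plate dilutions of three fresh colonies with and without 0.25 mM theophylline. Against a control lacking Cas9 expression, I want plentiful transformants and heavy killing on induction. After 10–14 days I will screen green survivors for loss of the wild-type allele. The plasmid will also carry PnrsB driving LVA-tagged MazF, so that I can cure it on nickel.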